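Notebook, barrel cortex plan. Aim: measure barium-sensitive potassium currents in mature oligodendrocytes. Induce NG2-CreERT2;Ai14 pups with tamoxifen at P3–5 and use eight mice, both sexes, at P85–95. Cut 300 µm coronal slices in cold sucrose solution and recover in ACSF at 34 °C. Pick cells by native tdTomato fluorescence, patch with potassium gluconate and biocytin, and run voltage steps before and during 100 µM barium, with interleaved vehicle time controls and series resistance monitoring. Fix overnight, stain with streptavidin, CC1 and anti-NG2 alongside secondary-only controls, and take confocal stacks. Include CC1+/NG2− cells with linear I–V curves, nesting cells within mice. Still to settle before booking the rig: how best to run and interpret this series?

Tamoxifen at P3–5 will label NG2-expressing cells and their descendants, so by three months the red population will include precursors, oligodendrocytes and vascular mural cells. Patching a precursor or pericyte would cost rig time, but your CC1+/NG2− requirement should keep it out of the dataset. Residual tamoxifen is not a credible concern after that interval.

An astrocyte would be harder to catch, because it has a linear I–V curve, carries a large barium-sensitive current and can show some CC1 staining. However, postnatal NG2 cells in healthy neocortex overwhelmingly stay in the oligodendrocyte lineage, so red astrocytes should be rare. A bushy astrocyte would also look very different from a cell bearing myelin internodes in your biocytin stacks. Biocytin may spread to coupled neighbours, but the patched cell should usually be the most strongly filled.

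Rundown or worsening access could imitate block, which your vehicle time controls and series resistance monitoring address. Even with stable access, low membrane resistance and gap junctions limit the clamp, and barium will also act on neighbouring glia. These effects limit claims about absolute channel density or kinetics, but still allow you to measure barium-sensitive current at the soma. At 100 µM, barium is reasonably selective for inward rectifiers, although it does not single out Kir4.1. Requiring a linear baseline I–V curve could exclude some more rectifying cells, but it fits the mature population you want.

I would book the rig and run the series as planned. Read the subtracted current as the barium-sensitive, probably largely Kir-mediated, current recorded from mature oligodendrocytes of the labelled lineage within their glial network. I am fairly confident that the risk of misidentifying cells is small, and less sure how closely the amplitudes will reflect each cell's own membrane.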